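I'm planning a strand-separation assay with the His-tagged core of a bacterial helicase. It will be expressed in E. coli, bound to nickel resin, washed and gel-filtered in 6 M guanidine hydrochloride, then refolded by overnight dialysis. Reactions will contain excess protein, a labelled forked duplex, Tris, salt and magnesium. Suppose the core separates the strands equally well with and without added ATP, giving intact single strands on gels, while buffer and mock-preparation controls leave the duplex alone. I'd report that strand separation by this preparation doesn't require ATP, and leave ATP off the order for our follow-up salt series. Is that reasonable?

The claim depends on the reaction without added ATP really lacking ATP, and on the gel band really representing separated strands. Nucleotide carried through purification is the first possibility, since helicases can retain it tightly. Here, however, the protein is washed and gel-filtered in 6 M guanidine hydrochloride, which should unfold the binding site and separate released nucleotide from the polypeptide. Overnight dialysis reduces it further, and the reaction contains nothing from which ATP could be regenerated. Enough hidden ATP to match the supplemented reaction is therefore very unlikely.

A nuclease could imitate unwinding by shortening the substrate, but intact single strands argue against that. Spontaneous melting is covered by the buffer control, while residual guanidine, leached nickel and general host contaminants are reasonably covered by the mock preparation.

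Excess protein could separate the fork by binding single strands as they fray, and the refolded core might not be a fully native motor. Neither possibility contradicts the proposed wording, which concerns only strand separation by this preparation. Similarly, equal endpoints could conceal a faster reaction with ATP, but stimulation is different from a requirement. The result would not establish catalytic unwinding or describe the full-length helicase, and the statement claims neither.

Higher salt may weaken DNA binding and stabilise the duplex, reducing separation. That would be a legitimate result for a series examining the activity seen without ATP, although it would leave open whether ATP helps at those concentrations.

On the supposed results, the conclusion is reasonable with high confidence. Report that strand separation by this preparation does not require ATP under the conditions tested, and proceed with the salt series without ordering it.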